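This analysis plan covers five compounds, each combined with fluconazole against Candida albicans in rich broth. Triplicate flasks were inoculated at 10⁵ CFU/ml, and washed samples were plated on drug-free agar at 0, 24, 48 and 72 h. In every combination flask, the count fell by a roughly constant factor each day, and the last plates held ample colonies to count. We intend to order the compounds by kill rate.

We will rank by kill rate as intended. For each flask, we will fit a straight line to log₁₀ CFU/ml against time in days and take the negative of the slope. Each compound will be reported with its mean rate and the spread among its three flasks. Differences that cannot be distinguished from replicate variation will be left unresolved.

Rates give the wrong order when cells that survive the first day resume growth in fluconazole. This can happen with cyclosporin A, so a slope fitted to the first day or two may favor a culture that is multiplying by the third. Such curves have to be ranked by their 72 h counts.

Our counts already extend to 72 h, and they decline steadily throughout. None turns upward or flattens against the detection limit. Net kill over the experiment is therefore about three times the daily rate, and the two measures carry the same information. The slopes need no adjustment, and our conclusions will apply to these doses over three days.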